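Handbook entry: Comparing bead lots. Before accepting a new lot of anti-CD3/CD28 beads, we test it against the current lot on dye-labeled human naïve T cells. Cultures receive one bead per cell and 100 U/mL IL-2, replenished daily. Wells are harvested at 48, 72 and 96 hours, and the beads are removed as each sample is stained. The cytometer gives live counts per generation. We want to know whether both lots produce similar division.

Most people would simply compare mean division numbers, and that is correct here.

1. Check when stimulation ends. Measuring programmed division after withdrawal requires IL-2/CD25 blockade, plus about 30 U/mL IL-2 so that deprived cells survive. These cells keep their beads and cytokine until harvest, so leave the medium unchanged.
2. Divide each generation's count by 2^i, where i is the generation number, because each division doubles a founder's descendants.
3. Average i using those corrected counts as weights, and compare lots at matching harvests, because division is still accumulating.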